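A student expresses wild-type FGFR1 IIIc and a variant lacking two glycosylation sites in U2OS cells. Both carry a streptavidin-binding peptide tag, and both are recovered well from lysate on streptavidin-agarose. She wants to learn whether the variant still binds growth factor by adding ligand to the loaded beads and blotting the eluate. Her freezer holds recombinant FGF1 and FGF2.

**Which ligand should she try first, and why?**

She should choose FGF2, although it is more basic. FGF1 can stick strongly to streptavidin-agarose itself. That ligand elutes alongside receptor-bound ligand, making a defective variant resemble wild type. Evidence for this background is limited, so she should check her own resin with ligand alone.

**How should she run and score the assay?**

She should incubate receptor beads and an equal volume of empty beads with 5 µg FGF2 each for one hour at 4°C. She then washes with lysis buffer containing 0.3% Nonidet P-40, follows with PBS, elutes in Laemmli buffer and blots for FGF2 and FGFR1. Provided empty beads retain much less than wild-type beads, binding equals (receptor-bead ligand − empty-bead ligand) / captured receptor.

**Would matching signals show that the variant behaves normally?**

They would not. This dose could saturate both receptors, so she must titrate downward to compare affinity. A receptor that binds in lysate may also never reach the cell surface.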